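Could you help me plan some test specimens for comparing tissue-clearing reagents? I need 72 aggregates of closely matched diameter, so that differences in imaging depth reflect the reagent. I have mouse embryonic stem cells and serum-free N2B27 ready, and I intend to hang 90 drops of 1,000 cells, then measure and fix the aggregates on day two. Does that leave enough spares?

You will probably have plenty, but their sizes will not match. N2B27 drops tend to produce several unequal aggregates apiece, although drops with serum and LIF produce one. Keep your medium and seed equal, counted inputs into a non-adherent, round-bottomed 96-well plate, where the cells coalesce. Verify one aggregate per well at 48 hours, measure them and keep them separate until fixed. The evidence on drops is limited, so if you still prefer them, first photograph about ten intact ones and check the counts and size spread.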